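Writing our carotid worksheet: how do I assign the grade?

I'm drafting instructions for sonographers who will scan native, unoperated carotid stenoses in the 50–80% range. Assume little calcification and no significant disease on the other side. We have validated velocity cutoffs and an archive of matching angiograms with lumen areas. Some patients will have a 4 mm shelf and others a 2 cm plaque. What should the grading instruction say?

Best answer: Most people would just look up the velocity, perhaps assuming that a long plaque slows the jet. Keep the lookup but drop that assumption. Longer stenoses can run slightly faster and appear too tight, though length itself may not be the cause. Results differ between labs, so regress log peak-systolic velocity on log area and log length in your archive. Any correction needs a clearly positive length term, reliable duplex lengths and better grading in held-out patients. For now, write: "Grade by our cutoffs, record total length, and confirm borderline cases with other imaging."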